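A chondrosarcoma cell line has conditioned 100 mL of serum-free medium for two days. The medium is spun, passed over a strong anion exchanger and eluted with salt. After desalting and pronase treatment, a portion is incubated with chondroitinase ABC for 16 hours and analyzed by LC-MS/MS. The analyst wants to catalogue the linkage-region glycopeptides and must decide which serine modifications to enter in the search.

The masses follow from where the enzyme stops. At completion it leaves an unsaturated hexasaccharide of 993.2809 Da. Every disaccharide left uncut contributes 379.1115 Da, and every sulfate contributes 79.9568 Da. With n extra disaccharides and s sulfates, serine therefore gains 993.2809 + 379.1115n + 79.9568s Da.

Can we assume that n is zero? Dying cells release nucleic acids, which stay dissolved during the spin. The resin selects for negative charge, so it concentrates them with the chains. They then inhibit the lyase, and after 16 hours the commonest value of n can still be one. A hexasaccharide search cannot match those molecules.

Two actions follow. For the existing run, let n range from zero to four, making sure to include 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da. For the remaining material, remove the cause first: apply benzonase in magnesium-containing buffer for two hours at 37 °C, heat-inactivate, ultrafilter, and then add the lyase.

This reasoning does not predict how far n shifts, and experimental support is narrow. Compare the size distributions of the two portions to find out.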